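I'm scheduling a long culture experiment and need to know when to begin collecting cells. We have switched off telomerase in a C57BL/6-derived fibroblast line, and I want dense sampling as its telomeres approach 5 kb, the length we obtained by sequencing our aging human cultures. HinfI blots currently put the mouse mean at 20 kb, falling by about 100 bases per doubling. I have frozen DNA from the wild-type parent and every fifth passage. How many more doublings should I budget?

Subtract the subtelomeric part of your mouse fragments before projecting a date. HinfI leaves roughly 10 kb of nontelomeric DNA attached to mouse telomeres, whereas your human target counts only repeats. The raw mean predicts 150 doublings, but a 10 kb offset cuts that to about 50. The offset could be as large as 15 kb, which would put you at the target already, so start banking cells now.

1. Select the parent and early, middle and late passages to cover a wide range of lengths.

2. Digest with HinfI, then quantify by fluorometry and load equal masses on one pulsed-field gel. Run the shorter samples on a constant-field 0.7% gel too, since pulsed-field analysis can miss fragments under about 5 kb and raise the mean.

3. Denature and hybridize with a telomeric probe. Using background-subtracted intensity ODᵢ at each length Lᵢ, calculate total signal I = ΣODᵢ and mean length M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

4. Fit M = S + kI separately for each gel. Zero signal corresponds to no repeats, so S estimates your offset. Check that the fits are linear and the intercepts agree. Uneven loading or interstitial repeats can distort them.

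5. Record M − S with its uncertainty and the raw mean. With lengths in kilobases, the remaining doublings are (M − S − 5)/0.1, assuming steady loss. Your shortening rate needs no correction because the offset cancels between passages. Begin dense sampling at the earliest date the uncertainty allows.

6. Check the corrected lengths by quantitative FISH, with mouse and human metaphases mixed on one slide and identified by centromere position.

Near the target, uncertainty in S may rival the remaining tract, and your sequenced target may be a median while the blot gives a mean. Confirm the decisive passages by nanopore sequencing, analyzed in the same way as the human cultures.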